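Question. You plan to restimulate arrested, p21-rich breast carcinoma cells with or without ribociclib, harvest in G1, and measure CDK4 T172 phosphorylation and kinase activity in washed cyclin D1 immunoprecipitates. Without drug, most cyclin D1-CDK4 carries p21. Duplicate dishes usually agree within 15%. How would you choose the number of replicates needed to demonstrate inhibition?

Model answer. A power calculation assumes an effect, and here that effect is sought in complexes purified after treatment. Purification removes a reversible inhibitor, while treatment can change which assemblies an antibody collects. The recovered enzyme may therefore behave quite differently from the enzyme in the cell.

The cyclin antibody collects CDK4 with or without p21, so an effective dose could appear inert however many dishes were used. In a colon carcinoma line, palbociclib suppresses cellular pRb phosphorylation yet leaves cyclin D1-associated T172 phosphorylation and activity intact. Both fall in p21 precipitates, probably because the active kinase is now p21-free.

For ribociclib in breast cells this is only a suspicion, so a pilot comes first. Divide each lysate among cyclin D1, cyclin D3 and p21 antibodies, since neither kind of precipitate can represent the other. Compare the phosphorylated fraction and activity per recovered CDK4, looking for a decrease confined to p21. Then base the replicate number on the variance between independent experiments in whole-lysate phospho-pRb over total pRb, which is the measurement that establishes inhibition.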